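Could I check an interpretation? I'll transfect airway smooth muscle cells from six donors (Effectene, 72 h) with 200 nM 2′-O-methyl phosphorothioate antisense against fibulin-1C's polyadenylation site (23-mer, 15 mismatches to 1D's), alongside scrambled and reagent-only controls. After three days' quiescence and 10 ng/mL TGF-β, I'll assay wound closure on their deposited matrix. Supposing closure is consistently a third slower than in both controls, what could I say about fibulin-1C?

My first question is whether the oligomer also silences fibulin-1D, since the two transcripts share most of their sequence. Their 3′ ends differ, though, and that is where it binds. With 15 mismatches in 23 bases, only eight positions pair at the 1D site, far too few for stable occupancy at 37°C. A fully 2′-O-methyl oligomer also works by obstruction, without recruiting RNase H, so fleeting partial matches should do little. I can dismiss that.

Could blocking 1C's polyadenylation divert some transcript into 1D instead? That is possible with alternative 3′ ends. To overturn the interpretation, however, extra 1D would have to accumulate in the matrix and cause most of the slowing itself, with the loss of 1C contributing little. That takes more assumptions than the direct explanation, and the isoform-specific RT-qPCR I'd use to confirm knockdown at the time of matrix deposition would also reveal any large shift.

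I also wonder whether phosphorothioate chemistry or Effectene could leave fewer healthy cells, and therefore less matrix. They can, but the scrambled oligomer shares the chemistry and dose, and both controls share the reagent. A consistent one-third deficit against both would need substantial toxicity peculiar to this sequence, which is less likely than the intended effect.

With knockdown confirmed, I'd say that fibulin-1C helps TGF-β-stimulated airway smooth muscle cells lay down a matrix that supports wound closure, and that suppressing it slows closure by about a third. The assay doesn't separate migration from proliferation, or a direct action of 1C from its role in organising other matrix proteins.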